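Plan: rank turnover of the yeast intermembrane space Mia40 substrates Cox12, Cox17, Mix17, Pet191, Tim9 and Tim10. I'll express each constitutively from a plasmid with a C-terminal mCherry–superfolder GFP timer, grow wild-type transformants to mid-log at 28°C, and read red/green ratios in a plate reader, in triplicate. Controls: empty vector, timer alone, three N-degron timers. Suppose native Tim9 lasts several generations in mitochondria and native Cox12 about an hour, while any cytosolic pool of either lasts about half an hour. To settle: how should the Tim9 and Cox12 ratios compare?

The timer reports age because superfolder GFP matures within minutes and mCherry much more slowly, so longer-lived pools look redder. It reports only on the fusion, wherever that resides. Mia40 substrates are imported mainly after translation, threading unfolded through TOM without an ATP-driven motor to pull them. The roughly 55 kDa timer folds rapidly into two very stable barrels that cannot pass through that pore. Both fusions should therefore remain largely outside the intermembrane space, in the cytosol or stalled at the mitochondrial surface.

The Tim9 and Cox12 ratios should thus be similar and low, reflecting cytosolic lifetimes of roughly half an hour, if the tag leaves that degradation unchanged. Tim9's much longer mitochondrial lifetime will not appear as a much higher ratio. The N-degron controls can confirm that the timer works, but cannot reveal mislocalization.

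Check location by microscopy and protease protection of isolated mitochondria. To rank turnover inside mitochondria, use pulse-chase labelling or a cycloheximide chase of untagged or small-epitope-tagged proteins, measured in mitochondrial fractions.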